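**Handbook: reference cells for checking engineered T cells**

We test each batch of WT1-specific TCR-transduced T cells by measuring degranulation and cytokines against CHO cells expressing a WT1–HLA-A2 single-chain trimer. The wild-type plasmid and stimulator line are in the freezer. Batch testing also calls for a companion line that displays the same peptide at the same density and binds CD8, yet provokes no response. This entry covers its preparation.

1. Introduce V152E, counting from the start of the mature heavy chain. It can silence unrelated TCRs, including one that tolerates most other helix changes tried. The familiar K66A can leave recognition and reduce surface expression despite the tether.
2. Transiently express the mutant with the WT1 peptide, alongside other helix mutants if affordable. Only the cognate peptide can reveal lost recognition.
3. Coculture with T cells for three hours. Require CD107a, IFN-γ and TNF to match untransfected background, because weakened ligands can still trigger T cells.
4. Repeat with stable clones matched to wild type at high HLA-A2 levels, since scarce ligand can mimic silence. Include an irrelevant-peptide trimer in any TCR-like antibody stain to expose cross-reactivity.
5. Coexpress a nonstimulatory V152E trimer with a little wild-type agonist. An enhanced response supports intact CD8 function, and also explains why the final reference line must carry no agonist.
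6. Revalidate for every new TCR. Support covers only two specificities in CHO cells, and may not extend to other alleles.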